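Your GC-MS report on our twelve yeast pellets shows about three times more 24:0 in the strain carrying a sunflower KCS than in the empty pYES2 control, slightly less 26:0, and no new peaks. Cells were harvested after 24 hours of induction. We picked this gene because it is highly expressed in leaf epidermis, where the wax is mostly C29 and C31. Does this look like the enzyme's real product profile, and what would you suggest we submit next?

It is plausible as what the enzyme does in yeast, but it may not be its full range in the leaf. A threefold rise in 24:0, if consistent across independent transformants, is good evidence of an active KCS elongating C20 or C22 to C24. The small drop in 26:0 could reflect competition with the native elongase Elo3 for substrate or shared partner enzymes, though I would first check that it exceeds replicate scatter.

The result does not conflict with the wax composition. C29 and C31 alkanes come from C30 and C32 precursors, built by several KCS enzymes in succession, so yours may supply an intermediate step. Epidermal expression alone does not identify which step. Alternatively, it may need a partner, as Arabidopsis CER6 needs CER2 family proteins to go efficiently beyond C28. That is less likely here, because I would expect a CER6 type enzyme to make some 28:0 alone.

Next I would submit empty vector, your KCS alone, a CER2-like protein alone, and the two together, with Arabidopsis CER6 plus CER2 as a positive control for 30:0. Use three or four independent transformants each, with matching empty plasmids so that all grow in the same medium. Induce in 2% galactose for 48 hours, harvest equal amounts, around 20 to 50 OD units, then wash and freeze the pellets. Request quantification against an internal standard and calibration through C32, since small late peaks are easily missed.

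If the positive control makes 30:0 and yours still stops at 24:0, I would report it as mainly producing C24 in yeast under these conditions. If the partner raises amounts without lengthening chains, though, first retest with both genes behind the constitutive GPD promoter, in a wild-type diploid grown on glucose for 72 hours, since galactose induction may conceal extension with some pairs. If the control fails, absent long products remain inconclusive. An elo3 deletion strain is a useful follow-up for testing whether your enzyme can make 26:0, although its high 24:0 background would obscure your present effect.

Before cloning, compare your protein with the Arabidopsis KCS family. If it groups with KCS2, KCS20 or KCS9, prioritize a sunflower CER6 homolog for the longer products.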